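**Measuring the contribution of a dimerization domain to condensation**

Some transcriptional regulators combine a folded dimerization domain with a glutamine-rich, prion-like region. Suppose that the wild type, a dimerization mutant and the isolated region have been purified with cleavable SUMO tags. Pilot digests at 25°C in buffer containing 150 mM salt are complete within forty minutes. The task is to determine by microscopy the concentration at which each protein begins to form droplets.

Plan the experiment around the slowest protein to condense. The end of digestion is a poor cue for scoring, because weakly interacting prion-like constructs may remain clear for another 10–12 hours at concentrations that ultimately yield droplets. During this interval, even size-exclusion chromatography can show a single monomeric species. Scoring the same afternoon can consequently overstate a threshold or wrongly classify a protein as unable to condense.

Begin by concentrating the mutant and the isolated region as SUMO fusions, and prepare series extending to at least 300 µM where solubility permits. Add protease and close the chambers immediately with an airtight seal, so that drying cannot push a sample over its threshold. Maintain 25°C throughout, and confirm tag removal in companion samples.

**Incubate for no less than 12 hours, then score all three proteins at the same elapsed time.** This applies to the wild type even if its droplets appear at once. Earlier observations are useful for rates, but an early blank series should be recorded as having no droplets at that time and an undetermined threshold. It justifies neither a lower limit nor a fold change.

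Examine the chambers again at roughly 24 hours, and prolong the incubation if condensation is still spreading to more dilute samples. Verify that late structures are round droplets, since aged samples can also contain fibrils or aggregates.

Express each threshold as the interval separating the most concentrated clear sample from the most dilute sample with droplets, and record the time, temperature and buffer. Describe it as apparent unless there is evidence of equilibrium, such as a supernatant concentration that varies with neither time nor total protein.

Twelve hours is a starting value derived from one protein family under one set of conditions, and the delay is attributed to nucleation only by inference. Many proteins condense in minutes. Shorter incubations are acceptable once a time course shows that every construct's threshold has settled.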